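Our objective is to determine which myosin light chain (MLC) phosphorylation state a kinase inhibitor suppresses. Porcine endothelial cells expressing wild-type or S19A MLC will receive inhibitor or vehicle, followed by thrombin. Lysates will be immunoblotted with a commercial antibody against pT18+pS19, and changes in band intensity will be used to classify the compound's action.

Band identity will be settled first, since at least one such antibody, #3674, detects S19A carrying only pT18. We will resolve stimulated, vehicle-treated lysates by phosphate number on Phos-tag gels, adding T18A/S19A and a vector control for endogenous bands, and probe for phospho-MLC and total MLC.

If S19A reacts at one phosphate and the double mutant is blank, its inhibition will count as reduced T18 mono-phosphorylation. If S19A is unphosphorylated, we will revise the stimulation. If it is phosphorylated yet undetected, we will read the antibody's signal as di-phosphorylation.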